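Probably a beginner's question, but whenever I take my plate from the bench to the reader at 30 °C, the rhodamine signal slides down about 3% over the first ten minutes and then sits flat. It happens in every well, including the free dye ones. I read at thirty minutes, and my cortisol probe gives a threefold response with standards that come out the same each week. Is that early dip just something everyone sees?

Yes, that's very common, and nothing is wrong. Your plate is almost certainly just warming from room temperature to 30 °C. Many rhodamines get slightly dimmer as they warm, because more of the absorbed energy is lost as heat, and ten minutes is about how long a plate takes to settle. Seeing it in the free dye wells tells you it isn't coming from your cortisol probe.

By thirty minutes the signal has long been flat, and your standards reproduce, so carry on as you are. If you ever want to measure fast kinetics, warm the covered plate and solutions to 30 °C before adding the cortisol, so the dip doesn't overlap the start of the response.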